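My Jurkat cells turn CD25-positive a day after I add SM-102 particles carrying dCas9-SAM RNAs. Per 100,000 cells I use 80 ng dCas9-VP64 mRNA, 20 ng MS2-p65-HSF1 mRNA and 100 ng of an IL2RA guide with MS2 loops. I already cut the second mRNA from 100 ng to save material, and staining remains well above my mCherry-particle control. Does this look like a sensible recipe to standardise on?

Best answer: Your 20 ng is still about 30 times the suggested starting amount. Too much MS2-p65-HSF1 can induce CD25 without a targeting guide, which mCherry particles cannot reveal, so your guide remains unproven. Try 80 ng, 0.6 ng and 100 ng, roughly 0.8 : 0.00625 : 1. The optimum may differ in your hands, so package MS2-p65-HSF1 separately and run it from 100 ng to 0.1 ng, plus zero, changing nothing else. Test IL2RA and scrambled MS2-loop guides throughout. Standardise on the smallest amount giving nearly the widest gap, with scrambled close to untreated.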